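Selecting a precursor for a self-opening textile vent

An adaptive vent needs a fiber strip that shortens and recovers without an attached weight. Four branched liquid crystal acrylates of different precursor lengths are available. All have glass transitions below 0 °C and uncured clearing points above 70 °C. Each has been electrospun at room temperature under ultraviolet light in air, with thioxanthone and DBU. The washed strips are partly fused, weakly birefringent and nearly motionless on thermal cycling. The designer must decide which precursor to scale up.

These strips cannot yet rank the precursors. Load-free motion requires alignment captured at gelation, and a good formulation that cures slowly may relax before capturing any.

First respin the candidates with the collector surface near 50 °C. Although cooling looks like the remedy for fusion, only crosslinking fixes such fibers, and warming appears to favor curing over relaxation. Support for this is qualitative, so include unheated partners. Wash all mats in dichloromethane, then check shape by electron microscopy and alignment by polarized microscopy.

Next calculate each theoretical crosslink density in mmol/g as 1000(4 − 3R)/(2Mn + RM). Here Mn and M are the precursor and tetrathiol molar masses in g/mol, and R, kept below 0.5, is twice the molar ratio of tetrathiol to diacrylate oligomer. Look first around 1 mmol/g, although the useful range may shift with chemistry. Expect much sparser networks to lose orientation and much denser ones to keep it but hardly move.

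Finally, confirm orientation by X-ray scattering, and scale up the precursor that gives the largest repeatable strain without a load.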